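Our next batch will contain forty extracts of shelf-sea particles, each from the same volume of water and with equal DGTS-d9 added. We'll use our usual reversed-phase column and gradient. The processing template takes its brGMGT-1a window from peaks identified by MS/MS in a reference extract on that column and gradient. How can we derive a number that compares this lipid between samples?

A lipid's peak area is the ion signal collected while it elutes, so the calculation starts with the integration window. Windows go wrong for brGMGT-1a when they are borrowed from the isoprenoid elution order or from normal phase. Yours comes from the compound's own fragment spectra under the same separation conditions, so use it as it stands.

Let A be the area of the assigned peaks, summed over [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ where present. Within the linear range, A = k × f × n, where n is the amount in the extract, f is the fraction injected and k is the lipid's response factor.

The standard likewise gives S = k′ × f × s, where s is the amount added. Dividing removes f:

R = A/S = (k/k′) × (n/s).

For the same lipid in two samples with equal spikes, the response factors and s cancel:

R₁/R₂ = n₁/n₂.

Process all forty extracts with the existing template, and compare their values of R.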